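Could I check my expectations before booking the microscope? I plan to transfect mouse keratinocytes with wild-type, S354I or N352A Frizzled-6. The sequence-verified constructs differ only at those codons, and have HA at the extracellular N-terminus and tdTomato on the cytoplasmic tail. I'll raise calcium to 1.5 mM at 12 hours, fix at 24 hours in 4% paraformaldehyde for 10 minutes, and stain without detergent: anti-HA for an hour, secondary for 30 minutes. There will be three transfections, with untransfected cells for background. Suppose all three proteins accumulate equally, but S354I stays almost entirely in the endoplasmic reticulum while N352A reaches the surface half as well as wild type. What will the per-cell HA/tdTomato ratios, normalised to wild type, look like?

The ratio works if HA staining reports only surface receptor while tdTomato reports all of it, so the question is whether anything besides trafficking differs between the constructs.

One possibility is that a mutant's HA tag is missing or poorly recognised, which would mimic retention. However, the constructs are sequence-verified and share the same N-terminus, including its signal peptide processing. The substitutions lie hundreds of residues from HA, a short linear epitope that does not need the receptor to fold properly. Mimicking even the N352A result would require a twofold loss of antibody binding, and there is little reason to expect that.

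An error that would not cancel is antibody leaking into fixed cells, because S354I has the largest internal pool. Paraformaldehyde can make some cells leaky, and untransfected controls would not reveal this. But the HA on retained receptor faces the ER lumen, so the antibodies must cross both the plasma membrane and the ER membrane. After ten minutes of fixation without detergent, that should mean a small background or occasional damaged cells with reticular staining, far short of what would erase the difference.

Calcium-induced junctions could also restrict antibody access to some surface receptor. All three constructs get the same calcium switch, though, so at similar confluence this should reduce their signals by about the same fraction and largely cancel on normalisation.

After background subtraction, expect wild type at 1, N352A at about 0.5 and S354I close to zero, perhaps 0.1 or so as a rough allowance for residual surface receptor and leakage. Individual cells will scatter, with some overlap between wild type and N352A. Total tdTomato should be similar across the three, but S354I will show a reticular, perinuclear red pattern with little HA staining. I would go ahead and book the microscope.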